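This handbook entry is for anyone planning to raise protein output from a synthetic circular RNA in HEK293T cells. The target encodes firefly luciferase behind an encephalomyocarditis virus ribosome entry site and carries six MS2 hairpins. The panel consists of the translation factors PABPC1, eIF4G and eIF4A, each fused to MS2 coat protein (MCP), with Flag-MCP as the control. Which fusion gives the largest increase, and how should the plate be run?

Choosing proteins by their usual substrate causes trouble when you want to silence a circle, since tethered CNOT7 and DCP1A repress strongly despite the missing tail and cap. Inactive CNOT7 also represses, which spoils it as a negative control. This panel seeks only enhancers and uses Flag-MCP as its baseline, so run the ordinary assay with the panel as listed.

1. Transcribe the firefly target and a hairpin-free Renilla reference with the same entry site, and circularize both with permuted group I introns. The reference corrects for differences in delivery between wells.
2. Heat 20 µg of each RNA in 86 µl water at 65 °C for 3 minutes, then chill it. This loosens structure before digestion.
3. Add reaction buffer and 20 U RNase R, and incubate for 15 minutes at 37 °C. Add 10 U for another 15 minutes, then purify. The enzyme depletes linear RNA and enriches the circles.
4. Prepare each fusion as capped, tailed mRNA containing 5-methylcytidine and pseudouridine. These modifications reduce innate immune responses to the mRNA.
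5. Seed 20,000 cells per well in a 96-well plate, with replicate wells for every fusion. Even seeding keeps transfection comparable.
6. After 24 hours, transfect 100 ng per well at 6:1:1 effector, target and reference. A fixed total gives all wells the same RNA load.
7. Read both luciferases 48 hours later. Divide each firefly/Renilla ratio by the mean Flag-MCP ratio, which accounts for the effect of coat protein binding alone. A value above one means increased output.

Report the mean fold change and its spread for each fusion, and select the one with the largest reproducible increase.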